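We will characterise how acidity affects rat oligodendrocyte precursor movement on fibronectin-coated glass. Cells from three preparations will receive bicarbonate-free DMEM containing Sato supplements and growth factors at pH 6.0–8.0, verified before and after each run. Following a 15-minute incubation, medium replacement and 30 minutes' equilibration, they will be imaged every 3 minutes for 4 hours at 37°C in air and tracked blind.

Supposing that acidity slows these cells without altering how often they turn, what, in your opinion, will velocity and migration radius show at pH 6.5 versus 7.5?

If I imagine getting the wrong answer despite good pH readings, I look first at what those readings miss, which is the inside of the cell. Omitting bicarbonate curtails bicarbonate-dependent pH regulation and could alter motility. But every group shares that omission, sodium–proton exchange still operates, and bicarbonate-free medium is appropriate in air, where bicarbonate would cause alkaline drift. To erase the comparison, the omission would have to nearly immobilise cells at both pH values, which is unlikely over four hours with supplements and growth factors. It could affect absolute speeds and the size of the difference, but I wouldn't expect a reversal.

Blinding also can't remove positional error. At a rough speed of 0.5 to 1 µm per minute, cells move 1.5 to 3 µm per frame, against perhaps 0.5 µm of centroid jitter. That inflates the slower speeds slightly more, narrowing the gap without closing it.

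For the radius, I picture a persistent random walk. Distance from the start depends on speed, the time between turns and the observation time. With the last two unchanged, the slower cells trace statistically similar paths on a smaller scale, so radius falls in direct proportion to speed.

I therefore expect both velocity and migration radius to be lower at pH 6.5 than at 7.5, by about the same proportion. For illustration, a 30% slowing would give a roughly 30% smaller radius and about half the mean squared displacement, with no preferred direction at either pH.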